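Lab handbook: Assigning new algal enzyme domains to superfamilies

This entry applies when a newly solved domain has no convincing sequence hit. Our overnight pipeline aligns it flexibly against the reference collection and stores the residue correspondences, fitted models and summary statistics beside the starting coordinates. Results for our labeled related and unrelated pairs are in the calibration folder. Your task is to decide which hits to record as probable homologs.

1. Rescore every hit by superposing its matched Cα atoms as one rigid body, using the starting coordinates. The fitted models have been bent, which makes unrelated domains look close too, even with bends restricted and penalized.

2. Retain all the aligner's correspondences when calculating RMSD. Distant pairs are evidence of a different architecture.

3. Judge this RMSD together with length, using calibration pairs rescored identically. Cutoffs learned from bent models will not transfer.

4. Review rejected hits that appear hinged, because large motions can penalize real relatives.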